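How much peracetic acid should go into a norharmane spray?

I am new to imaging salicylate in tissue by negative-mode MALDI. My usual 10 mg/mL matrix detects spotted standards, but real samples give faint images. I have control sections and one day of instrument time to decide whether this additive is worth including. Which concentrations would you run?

Most people would run a wide geometric series, but that can jump right across the narrow range that works. Expect improvement near 5 mM, hardly any at 1 mM, and poorer signal than plain matrix at 10 mM.

Spend your day on 0, 2, 3.5, 5 and 7 mM, sprayed over replicate sections bearing equal salicylate spots. Put each under a polarizing microscope, because the response follows crystal fineness and uniformity on tissue. Select a level that coats evenly and clearly beats the control. The window's edges are poorly established, so resolve ties downward.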